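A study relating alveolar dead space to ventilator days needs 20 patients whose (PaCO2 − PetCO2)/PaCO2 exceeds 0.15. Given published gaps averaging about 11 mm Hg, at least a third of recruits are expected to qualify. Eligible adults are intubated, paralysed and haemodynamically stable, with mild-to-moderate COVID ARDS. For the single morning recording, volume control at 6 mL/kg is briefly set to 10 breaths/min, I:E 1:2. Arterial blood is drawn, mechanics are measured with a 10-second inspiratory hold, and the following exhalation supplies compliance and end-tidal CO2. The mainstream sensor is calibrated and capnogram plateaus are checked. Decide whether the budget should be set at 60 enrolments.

At a PaCO2 of 45 mm Hg, an 11 mm Hg gap gives a ratio of about 0.24, and the threshold corresponds to roughly 7 mm Hg. A third qualifying looks plausible, provided this protocol measures the same gap as ordinary tidal breathing does. Paralysis excludes spontaneous effort, stable haemodynamics limit swings in lung perfusion, and calibration and plateau checks address instrument error and incomplete exhalation.

The timing troubles me more. End-tidal CO2 comes from the breath after a 10-second hold. During that pause, blood keeps delivering CO2 to the alveoli, pushing their gas towards the mixed venous level, while diffusion and cardiac mixing carry CO2 into poorly perfused regions and the airways. The next exhalation will therefore be richer in CO2 than a normal one, yet it is compared with blood drawn before the hold. The gap should narrow and could even reverse. A rise of just 5 mm Hg would take my example from 0.24 to 0.13, and the capnogram plateau would still look excellent.

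I cannot say how large the shift will be, but it works against qualification and probably varies with each patient's lungs. Recruiting more people would not repair that, because the quantity being related to ventilator days would itself be distorted. Fortunately, the hold is needed only for mechanics, so the two measurements can be separated at no cost.

The slow rate also matters somewhat. Four seconds of expiration lets end-tidal CO2 climb further than at usual ARDS rates, and the reduced ventilation sets PaCO2 drifting upwards. Even without the hold, the published gap might not transfer. Moreover, if exactly a third qualify, 60 enrolments deliver 20 only slightly more than half the time.

I would not fix the budget at 60 on this protocol. Take end-tidal CO2 from ordinary breaths during the arterial draw, at the patient's established rate, before any slowing or hold. Then budget for about 75 to cover chance shortfall, stopping once 20 qualify.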